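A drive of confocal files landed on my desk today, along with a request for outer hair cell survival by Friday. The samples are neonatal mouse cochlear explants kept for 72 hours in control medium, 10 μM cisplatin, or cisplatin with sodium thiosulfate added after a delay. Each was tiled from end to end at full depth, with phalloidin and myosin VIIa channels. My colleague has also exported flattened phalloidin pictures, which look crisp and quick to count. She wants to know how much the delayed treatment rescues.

Pictures like these are made by lighting up actin in the stereocilia and cuticular plate, then collapsing the depth. A V appears whenever that surface structure remains. After cisplatin it can remain without the rest of the cell, so counting the exports would include decapitated cells and make the drug look milder. I'll work from the original stacks, where myosin VIIa shows the bodies.

First I need comparable samples. With the file names masked, I'll trace each cochlea and crop 220 μm at the 20% and 80% marks along its length. I won't pool those positions.

Next comes the part that deserves most of my time. At each outer hair cell bundle, I'll step down one plane at a time and ask whether it leads into a myosin-positive body of its own. Even a two-color projection won't settle that, because adjacent bodies can overlap the empty space. If the answer is yes, I score an intact cell, and otherwise I score a remnant. On a second pass I'll count bodies that have no bundle, reporting them separately as possibly living cells. Controls get identical scrutiny.

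For each position, percent intact survival will be the treated group's average intact count divided by the control average, times 100. The rescue is the difference between the thiosulfate and cisplatin-only values.

I also want to show my colleague what the extra work changes. In each group, d = remnants / (remnants + intact cells). Then intact survival = bundle survival × (1 − treated d) / (1 − control d). As pure arithmetic, if a tenth of treated bundles were remnants and controls had none, an apparent 50% would become 45%.

At 5 μM for two days I'd expect somewhat under a tenth of cells to be decapitated, but that is a loose guide, and our exposure is stronger and longer. My own d values will have to answer it. Friday's summary will describe cells intact at fixation, with no promise that they would have lasted.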